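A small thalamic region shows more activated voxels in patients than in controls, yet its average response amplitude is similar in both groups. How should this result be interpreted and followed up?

My best bet is a thresholding effect, so I wouldn't yet claim that patients recruit more of the thalamus. Voxel counts depend on noise as well as amplitude, and in a small region a slight shift in t values can carry many voxels over the threshold.

I would consider these explanations, in order.

- The groups may differ in precision. A larger or more homogeneous patient group gives more significant voxels at the same amplitude, as do cleaner scans. Compare sample sizes, beta variance, motion and temporal SNR, then repeat with matched subsets.
- The difference may be chance. Two separately thresholded maps don't test a group difference, so run patients against controls directly, using around 5,000 permutations with correction within an anatomical mask.
- The average may hide a real difference. Averaging only significant voxels pulls the group means together, so extract from an independently defined region. Even then, a broad, weak response can have the same mean as a narrow, strong one.
- Alignment may differ. Atrophy or an enlarged third ventricle can shift the response between patients and smear the group map. Inspect the registrations and repeat in native space with individual segmentations, such as those from THOMAS or FreeSurfer.
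- The outline of a small nucleus may affect amplitude more in one group. Extract with both a template mask and individual masks made blind to group, keeping the voxel selection rule fixed, then vary that rule separately. Compare each person's change between masks across groups. Neither mask is necessarily right, so if the group difference changes in direction or much in size, report it as dependent on the method.

The quickest check is to view both groups' unthresholded beta and standard error maps on matching scales. Similar betas with smaller errors in patients point to precision, while a wider beta profile suggests real spread or misalignment.

If it looks wider, use unsmoothed individual data to plot response against distance from the peak, locating the peak in one run and measuring in another. Broader profiles in individual patients, with greater extent across several thresholds, would support a real difference in BOLD spread, though that could still be vascular.

If nothing survives, report the amplitude difference with its confidence interval and treat the voxel counts as descriptive.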